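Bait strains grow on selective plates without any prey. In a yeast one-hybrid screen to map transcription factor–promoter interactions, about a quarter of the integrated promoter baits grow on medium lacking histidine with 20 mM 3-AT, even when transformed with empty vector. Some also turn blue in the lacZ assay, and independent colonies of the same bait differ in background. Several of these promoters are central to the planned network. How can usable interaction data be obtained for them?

This is bait autoactivation, usually from yeast factors binding the promoter, with reporter copy number explaining the differences between colonies. Many such baits are rescuable.

Spot 12 to 24 integrants per bait, carrying empty vector, on 0, 10, 20, 40, 60 and 80 mM 3-AT, and test lacZ alongside. Keep the quietest with both reporters confirmed by PCR, and screen at the lowest concentration that suppresses growth. Test factors individually against same-plate empty vector controls, including a known binder if available, and read lacZ early. If only one reporter is usable, require repeats in a second integrant.

If growth persists at 80 mM, split the promoter into overlapping 200 to 500 bp fragments. For fragments that remain active, use reporter assays or ChIP in the native organism.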